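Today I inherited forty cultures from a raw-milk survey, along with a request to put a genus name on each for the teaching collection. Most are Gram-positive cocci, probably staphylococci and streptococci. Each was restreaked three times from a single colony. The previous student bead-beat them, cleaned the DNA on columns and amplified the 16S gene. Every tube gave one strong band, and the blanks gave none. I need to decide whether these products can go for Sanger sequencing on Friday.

I should send the existing products for sequencing, with no new extraction.

Milk, cocci and beads did make me pause. When a mixed milk pellet is only beaten, some organisms give up their DNA more readily than others. Staphylococcus and Streptococcus can lose share and Shannon diversity can fall, even though amplification looks healthy. For that job I would digest for 30 minutes with lysozyme and mutanolysin, then for 30 with proteinase K, before beating. I would also pick between gentle and hard beating by accuracy on a whole-cell mock containing those two genera, Gram-negatives and Corynebacterium. Not every lab sees the same effect, so I would confirm it on split milk samples.

These cultures, however, were each purified from a single colony. There is one organism per tube, and so there are no proportions for uneven lysis to distort. Opening a tenth of the cells gives the same sequence as opening all of them. I only need enough template, and the bands show that I have it.

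My plan is the ordinary one.

1. I will match tube labels to the culture records, because a swap would put the wrong name in the collection.
2. I will clean the PCR products to remove leftover primers and nucleotides.
3. I will quantify them and dilute to the sequencing facility's specification.
4. I will submit each with forward and reverse primers in separate reactions.
5. I will inspect the traces, trim poor ends and assemble each pair. If double peaks run through a trace, I will recheck that culture's purity, remembering that differing 16S copies can also cause them.
6. I will search each consensus against curated type-strain sequences and check that the genus agrees with the Gram stain.

The catalogue will list genus names only, since 16S often cannot separate close species.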